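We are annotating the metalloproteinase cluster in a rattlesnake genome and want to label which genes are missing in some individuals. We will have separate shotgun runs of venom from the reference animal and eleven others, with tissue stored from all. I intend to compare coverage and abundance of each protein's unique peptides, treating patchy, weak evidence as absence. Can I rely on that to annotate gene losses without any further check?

No, a gene loss needs DNA evidence. A deleted gene and one expressed at a very low level can give the same venom pattern.

You are right to abandon peptide counting, though. Unique peptides do turn up without the gene for one or more venom metalloproteinases, and yes, clear positives stand apart through nearly complete coverage and much greater counts. Nobody has established where the stray peptides originate. Carryover, misassignment, a partial gene and an unannotated relative are all candidates, so a few hits cannot validate an intact gene model.

For each model, mask regions shared with other members and regions detected in none of the twelve animals. Measure coverage of the rest and compare the same peptides' abundance between animals. Do likewise for a plentiful member that all should express, to catch weak injections. Keep the runs separate, since mixed tandem mass tag batches make coverage misleading and require intensity comparisons with known negatives alongside.

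Use thin, patchy evidence to shortlist probable absences, sequence those animals' stored tissue, and annotate only the losses that the DNA supports.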